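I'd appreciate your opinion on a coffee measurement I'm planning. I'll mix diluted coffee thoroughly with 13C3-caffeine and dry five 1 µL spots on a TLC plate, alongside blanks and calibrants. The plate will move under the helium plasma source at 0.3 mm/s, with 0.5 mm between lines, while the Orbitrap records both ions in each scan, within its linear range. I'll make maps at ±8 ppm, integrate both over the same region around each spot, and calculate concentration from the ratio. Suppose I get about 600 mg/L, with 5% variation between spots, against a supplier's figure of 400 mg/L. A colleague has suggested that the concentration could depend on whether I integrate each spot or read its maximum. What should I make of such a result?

Your colleague's point would matter for raw intensity, since spot spreading and the position of the scan lines strongly affect peak height. Here, though, caffeine and its 13C3 analogue are mixed before spotting, and they spread, adsorb, desorb and ionize essentially identically. A 1 µL spot is roughly 2 to 3 mm wide, giving four to six lines of about 7 to 10 seconds each. At a few scans per second, you get around a hundred paired readings. Any depletion or trailing affects both ions together, so the ratio at the maximum should match the integrated ratio, only with more noise. To explain 600 against 400, the ratio would need to shift by 50%, whereas I would expect a few percent.

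Saturation or interference could bias all five spots alike, so I would consider that too. At an illustrative tenfold dilution, each spot holds about 60 ng, or 0.3 nmol, of caffeine. Competition for charge in the plasma would suppress both forms equally, and you are within the detector's linear range. The ions at m/z 195.088 and 198.098 are well separated, and natural caffeine contributes only about 0.1% or less at the heavier nominal mass. Your window is about ±0.0016, and an interferent within it would need to give half as much signal as caffeine itself, which is implausible in coffee.

I would take the result at face value: this sample contains about 600 mg/L, with a spot-to-spot scatter of about 30 mg/L, assuming the calibrant concentrations and dilution factor are right. That is ordinary for brewed coffee, and the supplier's 400 mg/L is probably a typical value, which differences in beans and brewing can easily exceed by half. Keep integrating both ions over the same region, since that uses more of the signal. Reading the maxima should give essentially the same concentration.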